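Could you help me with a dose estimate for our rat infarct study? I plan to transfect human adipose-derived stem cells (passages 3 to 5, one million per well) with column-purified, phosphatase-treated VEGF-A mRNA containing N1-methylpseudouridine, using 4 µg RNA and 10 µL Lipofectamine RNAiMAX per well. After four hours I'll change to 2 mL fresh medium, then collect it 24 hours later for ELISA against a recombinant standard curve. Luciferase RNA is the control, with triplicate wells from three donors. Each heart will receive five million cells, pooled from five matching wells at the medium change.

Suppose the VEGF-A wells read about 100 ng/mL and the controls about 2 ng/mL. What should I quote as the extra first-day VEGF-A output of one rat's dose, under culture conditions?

Quote about 1 µg of extra VEGF-A per five-million-cell dose over the first 24 hours in culture.

Subtracting the control leaves 98 ng/mL. In 2 mL, that is 196 ng per well, and five wells give 980 ng. The luciferase wells are the right baseline because they receive the same lipid and a comparable RNA load.

You might wonder whether transfection kills enough cells to make this an overestimate. Four hours with RNAiMAX and purified, phosphatase-treated, modified mRNA is a fairly mild treatment, so heavy losses are unlikely. More importantly, your calculation does not assume that every cell survives. The ELISA measures what a whole treated well actually released, and the dose comes from five wells treated the same way. Any cells that die or secrete less because of transfection are already reflected in the 100 ng/mL, so applying a viability correction would count that loss twice. The timing also matches, since collection begins at the medium change, just when you would harvest the cells for injection.

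Calculate the difference separately for each donor, averaging the triplicate wells, and report the mean and spread across the three donors. Suitable wording would be: "Each dose of five million cells released approximately 1 µg more VEGF-A than luciferase-transfected controls during the 24 hours after transfection medium was removed, as estimated from parallel cultures."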